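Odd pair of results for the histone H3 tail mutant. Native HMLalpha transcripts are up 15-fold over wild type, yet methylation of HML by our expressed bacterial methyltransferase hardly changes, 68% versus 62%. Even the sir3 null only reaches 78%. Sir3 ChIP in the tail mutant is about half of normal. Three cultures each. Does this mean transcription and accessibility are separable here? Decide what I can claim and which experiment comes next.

Not yet. My best bet is that your methylation assay is close to saturation. Wild type is already at 62% and complete loss of silencing adds only 16 points. The mutant's 6-point rise is nearly 40% of that window, which fits quite well with losing half its Sir3, although three cultures may not resolve it. A continuously expressed methyltransferase accumulates marks during brief openings, so loci with very different access rates can reach similar endpoints.

The 15-fold increase may also be less dramatic than it sounds, because the wild-type baseline is so low. Express it as a fraction of the sir3 null level, measured alongside. If it is only a few percent, the locus is still mostly silent and you would expect little change in bulk accessibility.

For now, you can say that the mutation impairs HML silencing and reduces Sir3 occupancy, and that steady-state methylation had too little dynamic range to establish whether accessibility changes.

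Next, measure the rate of methylation. Put the enzyme under a low-leak, estradiol-inducible promoter and find a dose that gives a gradual rise in the sir3 null. Then sample all three strains in triplicate at 0, 15, 30, 60, 120 and 240 minutes. Assay several HML sites, including one near the alpha promoter, and normalise the initial rates to a euchromatic site to correct for enzyme activity. Check that time zero is nearly unmethylated, and take RNA from the same cultures. If your readout is a digest, include unmethylated and fully methylated DNA to establish its limits.

An intermediate or null-like rate would mean that accessibility rises along with transcription. A wild-type rate with tight error bars, clear separation from the null and substantial derepression would support separability, provided the RNA is not coming from a small subpopulation, which a fluorescent HML reporter would reveal. If even wild type and the null remain close, switch to restriction enzyme accessibility in isolated nuclei.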